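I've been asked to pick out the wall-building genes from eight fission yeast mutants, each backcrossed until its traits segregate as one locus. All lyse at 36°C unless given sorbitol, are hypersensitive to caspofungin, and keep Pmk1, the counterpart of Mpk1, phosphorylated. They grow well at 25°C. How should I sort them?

Unlinked mutations aren't a concern after those crosses.

What bothers me is that every trait passes through one intermediate, so anything disturbing it makes them agree. Protein export reporters released by the same trigger could likewise all look delayed if starvation merely slowed the release.

My intermediate is wall stress, and more stress assays could pass off an overpressurised cell as a badly built one. In budding yeast, retained glycerol gives this whole picture despite an apparently fortified wall. Here I can only suspect it.

I'll find a Zymolyase dose that lyses wild type gradually, then compare lysis curves in water, with no-enzyme controls. I'll also measure intracellular glycerol in unstressed cells and block its synthesis genetically, verifying that the level falls. Slow digestion, high glycerol and suppression would point to turgor. Mutants showing the opposite on all three go on my wall list, and mixed cases stay unassigned.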